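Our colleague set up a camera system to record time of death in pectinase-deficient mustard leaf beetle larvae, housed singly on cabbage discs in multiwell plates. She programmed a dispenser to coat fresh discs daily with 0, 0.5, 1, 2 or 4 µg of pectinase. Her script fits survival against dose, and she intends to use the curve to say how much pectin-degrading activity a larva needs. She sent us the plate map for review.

The usual reading of a dose curve assigns every gain over the zero dose to activity, but each step up also delivers more edible protein. These larvae have trouble opening the cells that hold the cabbage's protein. A coating that looks negligible beside the disc's total protein can thus improve survival without catalysing anything.

She should revise the run as follows.

1. Pair each dose with equal masses of boiled pectinase and of serum albumin, in separate wells. Keep the vehicle wells, and dispense everything in the same wetting agent. Add galacturonic acid wells to test the breakdown product as food.

2. Expect both protein curves to lie above vehicle and below active enzyme. Support for this comes from a single species, plant and dose, so a pilot plate is the best guide. Without one, assume they lie halfway.

3. Calculate larvae per condition as n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², which gives 80% power at two-sided α = 0.05 for survival proportions p₁ and p₂. If she assumes 35% for vehicle and 85% for the top dose, a control at 60% calls for about 60 larvae. A control at 50% calls for about 170. She may need fewer doses to afford this. If larvae ever share wells, multiply by 1 + (m−1)ρ, for m larvae per well with correlation ρ.

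4. Assay the boiled stock to confirm that it is inactive. Check the active stock after dispensing and in the guts of fed larvae.

5. Spread treatments across plates, and fit a Cox model that accounts for plate. At each dose, active versus boiled estimates catalysis, while albumin versus vehicle estimates the value of protein. If boiled enzyme beats albumin, look for leftover activity or contaminants.

Should protein help while galacturonic acid does not, that would suggest that pectinase acts by freeing cell contents, although the camera cannot demonstrate uptake.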